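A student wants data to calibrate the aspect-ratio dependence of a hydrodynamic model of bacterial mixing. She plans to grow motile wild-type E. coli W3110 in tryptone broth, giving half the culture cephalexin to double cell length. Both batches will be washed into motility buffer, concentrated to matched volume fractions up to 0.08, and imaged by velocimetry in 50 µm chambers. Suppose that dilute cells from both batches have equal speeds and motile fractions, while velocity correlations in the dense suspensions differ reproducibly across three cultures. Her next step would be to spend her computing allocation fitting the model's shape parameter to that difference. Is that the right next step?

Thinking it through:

Fitting the shape parameter assumes that the dense batches differ because elongated swimmers interact differently through flow and contact. Equal dilute speeds and motile fractions argue against cephalexin toxicity or unequal flagellar damage during washing. Matching volume fraction leaves about half as many long cells, but a model can include that, as it can the 50 µm confinement. Oxygen depletion could slow dense suspensions, although similar biomass should give broadly similar demand in both.

The concentration step is less secure, because cells that swim singly when dilute need not remain single when crowded. Wild-type W3110 can express antigen 43, the self-recognizing surface adhesin encoded by flu, and can autoaggregate. Pelleting presses cells together, and swimming at a volume fraction of 0.08 produces frequent collisions. Ordinary washing into motility buffer should not be assumed to remove the adhesin.

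Cells that join clumps leave the freely swimming population, and may settle out of the imaging plane or move together within it. Velocimetry would register that shared motion as correlation, while the true concentration of swimmers would fall below its nominal value. Longer cells offer more contact area and can bridge more neighbours, so the effect could well differ between batches. The dilute controls would miss it because encounters there are rare, and three cultures could reproduce it faithfully. A purely hydrodynamic fit would then absorb adhesion into its shape parameter.

A real shape effect is plausible, and aggregation is not certain, but the risk is substantial enough that fitting should wait. She should first repeat the comparison in a flu deletion strain, confirming by microscopy that both dense suspensions stay dispersed throughout the recording. If the difference persists, the allocation can go to fitting those data. If it shrinks or vanishes, the original contrast probably owed much to adhesion.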